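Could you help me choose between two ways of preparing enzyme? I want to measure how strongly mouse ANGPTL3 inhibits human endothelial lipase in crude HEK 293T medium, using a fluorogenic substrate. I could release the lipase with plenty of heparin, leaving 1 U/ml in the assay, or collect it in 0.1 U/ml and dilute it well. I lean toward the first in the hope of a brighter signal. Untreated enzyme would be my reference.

The first option could give you a convincing percentage that has nothing to do with ANGPTL3. Heparin at 1 U/ml blocks its action while also making this lipase lose activity faster at 37°C, taking roughly 40% off the half-life. Against untreated enzyme, that loss looks like inhibition. A reference containing equal heparin would fix the arithmetic, but ANGPTL3 would still be blocked.

I would proceed as follows.

1. Collect in 0.1 U/ml heparin, since omitting it gives a poor yield, and keep the medium cool.
2. Dilute 12.5-fold overall to reach 0.008 U/ml in the assay, where ANGPTL3 still inhibits.
3. Split that preparation between ANGPTL3 and vehicle. Even this trace should match, as its effect on stability is not established.
4. Give both 30 minutes at 37°C. You will sacrifice some activity, but cooler incubation markedly weakens inhibition.
5. Add substrate and calculate 1 − (ANGPTL3 rate / vehicle rate).

Take the second option, and use the vehicle wells from that same harvest as your reference.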